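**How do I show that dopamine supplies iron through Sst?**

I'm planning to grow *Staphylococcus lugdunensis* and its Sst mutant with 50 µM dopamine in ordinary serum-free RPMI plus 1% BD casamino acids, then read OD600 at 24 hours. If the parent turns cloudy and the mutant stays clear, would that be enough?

That pattern arises without dopamine, because in this medium the parent already takes up iron through Sst, while the mutant often starves. Add heat-inactivated horse serum, starting at 0.05%, to shut down that background. With one casamino acids lot, adjust the serum until neither strain grows without ligand, both grow with excess FeCl₃, and 50 µM norepinephrine rescues just the parent. Now test dopamine, subtracting each strain's OD without it from its OD with it. If only the parent gains, conclude that dopamine's benefit depends on Sst.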